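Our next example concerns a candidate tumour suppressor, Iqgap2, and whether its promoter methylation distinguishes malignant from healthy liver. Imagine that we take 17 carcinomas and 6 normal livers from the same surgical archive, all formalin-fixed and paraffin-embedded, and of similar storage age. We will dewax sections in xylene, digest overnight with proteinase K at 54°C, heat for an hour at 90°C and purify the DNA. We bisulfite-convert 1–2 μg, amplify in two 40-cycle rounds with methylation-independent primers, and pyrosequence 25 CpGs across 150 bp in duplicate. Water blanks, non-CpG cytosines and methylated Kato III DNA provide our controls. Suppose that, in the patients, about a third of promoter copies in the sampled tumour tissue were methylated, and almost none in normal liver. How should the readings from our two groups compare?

Let's start with what we measure at each CpG. Bisulfite turns unmethylated cytosine into a base read as T, while methylated cytosine still reads as C. Our result is the proportion of C among the molecules that amplify.

Could formalin push that proportion down far enough to hide the tumour signal? It crosslinks and fragments DNA and causes some deamination, and a deaminated methylcytosine does read as T. But to erase a signal of one third, it would have to alter most methylated sites, or selectively remove most methylated molecules. Deamination affects only a small fraction of bases, and fragmentation is largely indifferent to methylation. We mainly lose template, and our digestion, heating and short target help us recover enough. Leftover crosslinks might instead impede conversion and raise the readings, but we would see that at the non-CpG cytosines, and both groups share the same archival history.

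We should also ask whether two 40-cycle rounds could distort the ratio. If only a handful of molecules survived, individual readings would jump about. We start with 1–2 μg, roughly 300,000–600,000 genome copies, so even one usable copy in a thousand leaves us hundreds across the preparation. A poor block may still give discordant duplicate amplifications. Preferential amplification of one form could also shift the percentage, and Kato III alone won't calibrate intermediate values. However, it would take a severe bias to make a third look like almost nothing, and our primers are designed to accept both forms.

So we should see clearly higher methylation in the carcinomas, averaging roughly a third across the CpGs, with the normal livers near the assay background of a few percent. Individual tumours may vary widely, and the exact percentage is approximate, but the group difference should survive fixation and reflect what was present in the patients.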